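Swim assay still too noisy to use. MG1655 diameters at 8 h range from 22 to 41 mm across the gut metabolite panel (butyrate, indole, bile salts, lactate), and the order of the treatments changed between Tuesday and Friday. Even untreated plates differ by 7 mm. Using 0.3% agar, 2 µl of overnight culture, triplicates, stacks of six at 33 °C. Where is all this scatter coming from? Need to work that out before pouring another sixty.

Most likely the plates differ in moisture and temperature. With untreated plates 7 mm apart, handling could easily reorder your treatments, especially if each has its own stack. I'd tackle these in order:

- Water content strongly affects soft agar. Mix the molten batch well, hold at 50 °C, pipette 25 ml per plate and give every plate the same setting time, say two hours with lids on.
- Stacks warm unevenly. Incubate upright in one layer in a humid box, with positions randomised.
- A 2 µl drop can run across the surface, and overnights vary in lag. Stab 1 µl of culture at OD600 0.5 halfway down.
- MG1655 readily produces faster variants through insertions upstream of flhDC. Start from one frozen stock and watch for flares.
- Supplements can shift conditions. Match pH, sodium and solvent, add fresh indole after cooling, and box it separately because it's volatile. Bile salts can soften 0.3% agar, which won't explain your untreated scatter but may widen the bile halos. Check whether identical small beads sink further than in plain plates, and if so add agar to match firmness.

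Before the sixty, pour twelve untreated plates from one bottle and inoculate from one culture. Stack six and spread six out. A trend through the stack implicates temperature, while both sets tightening implicates your earlier pouring or inoculation. Aim for a range of 2 to 3 mm. If scatter persists, compare several single colonies.

Then run the panel on three days against same-day controls, measuring at 4, 6 and 8 hours, since expansion rate is less sensitive to lag.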